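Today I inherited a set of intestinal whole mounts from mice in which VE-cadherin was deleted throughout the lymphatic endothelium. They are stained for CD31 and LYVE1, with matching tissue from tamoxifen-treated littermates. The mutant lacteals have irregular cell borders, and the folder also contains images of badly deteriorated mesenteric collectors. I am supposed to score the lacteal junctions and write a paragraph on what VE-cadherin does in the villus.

I need to follow where these lacteals drain. Damaged collectors can unsettle junctions even in untargeted capillaries, so blaming local gene loss would outrun my data.

I will score lacteals and collectors against their littermate counterparts and leave autonomy unresolved. Lacteals that escaped recombination will not count as normal controls. A local claim needs sparse or lacteal-restricted deletion with sound collectors. The button evidence comes from young ear skin, and collector failure is only a proposed explanation in the gut, so I will request earlier samples and a tracer drainage test.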